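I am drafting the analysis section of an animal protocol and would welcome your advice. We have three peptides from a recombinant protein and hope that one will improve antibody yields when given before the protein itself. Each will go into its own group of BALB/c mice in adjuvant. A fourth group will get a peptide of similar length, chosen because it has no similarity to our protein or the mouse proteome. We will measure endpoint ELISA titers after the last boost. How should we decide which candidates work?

The customary analysis tests each candidate against the unrelated peptide, but if that peptide depresses the response, all three could appear successful while doing nothing. A fall of about half a log is possible, and neither a clean similarity search nor a negative assay after priming excludes it. Its frequency is unknown, so no fixed correction is justified.

Make your reference a concurrent group given adjuvant without peptide, followed by the same protein schedule. A buffer group will additionally reveal the adjuvant's contribution.

Start from 16s²/d² mice per group for 80% power, where s is the log10 standard deviation and d the smallest worthwhile log difference, then increase it for your many comparisons. Analyze log10 titers by ANOVA and back-transform the Tukey intervals to fold changes.

Advance a candidate only when it outperforms both adjuvant alone and the unrelated peptide. Candidates that match adjuvant alone above a low control point to suppression by that control, while broad intervals call for more data. At termination, also measure antibodies to every priming peptide, including the control, and compare antigen-specific cytokines against the reference group.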